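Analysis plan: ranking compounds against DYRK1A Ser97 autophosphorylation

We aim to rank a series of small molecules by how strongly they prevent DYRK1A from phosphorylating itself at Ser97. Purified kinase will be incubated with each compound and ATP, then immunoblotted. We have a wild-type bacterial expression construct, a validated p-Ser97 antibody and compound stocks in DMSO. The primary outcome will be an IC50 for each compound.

The enzyme will be DYRK1A Y319E, expressed in E. coli at 6 °C (cold-shock vector, 1 mM IPTG, 24 hours). Ser97 is phosphorylated once, during folding, so dephosphorylated mature kinase will not regain the signal. Cold holds the reaction back, but cold-expressed wild type is also unresponsive, apparently because it lacks prior activation-loop tyrosine phosphorylation. Y319E mimics that prerequisite, and Y319D is our fallback. Tyr321 will remain intact because acidic substitutions there cause aggregation.

Protein will be purified cold and left on beads without phosphatase treatment. Screening will begin only if the mutant gains p-Ser97 with ATP, wild type does not, and both phosphorylate a peptide similarly.

Reactions at 37 °C will receive compound for 30 minutes, 0.1 mg/ml BSA for another 30, and 100 µM ATP for two hours. We will fit a four-parameter logistic curve to (compound signal − no-ATP signal)/(vehicle signal − no-ATP signal).

Phosphotyrosine and peptide readouts will establish selectivity. Because the mutant probably models the folding intermediate only partly, hits will be confirmed on wild type by dosing cells before induction.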